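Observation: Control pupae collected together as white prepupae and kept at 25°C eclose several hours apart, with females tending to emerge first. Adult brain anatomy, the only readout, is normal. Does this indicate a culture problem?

No, this is normal. Even Drosophila collected together as white prepupae eclose over several hours, around four to four and a half days later at 25°C. Females usually develop slightly faster, and the circadian clock adds spread by favoring emergence in the morning.

With normal adult brain anatomy as your only readout, there is no need to change the culture conditions. Carry on collecting as you are, compare the same sex across genotypes, and dissect within a consistent age window, such as three to five days after eclosion, when a few hours' difference will be negligible.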